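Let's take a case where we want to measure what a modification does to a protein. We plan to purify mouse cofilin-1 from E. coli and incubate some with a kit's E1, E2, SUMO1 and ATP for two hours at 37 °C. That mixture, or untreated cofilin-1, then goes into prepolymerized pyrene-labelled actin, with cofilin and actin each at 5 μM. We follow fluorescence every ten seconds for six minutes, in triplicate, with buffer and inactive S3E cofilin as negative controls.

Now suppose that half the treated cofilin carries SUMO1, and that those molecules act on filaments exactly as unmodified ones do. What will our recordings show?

The treated cofilin arrives with enzymes, free SUMO1 and ATP, after two warm hours that the untreated protein never had. Could that alone shift our curve? It would have to change either the amount of active cofilin or the behaviour of the filaments. Cofilin is a small, stable protein that ordinarily tolerates 37 °C. E1 and E2 are present in catalytic amounts against 5 μM actin, and neither they nor free SUMO1 are severing or capping proteins. Actin buffers normally contain ATP already, and the nucleotide within a filament barely exchanges with the solution. We therefore expect little effect from these extras.

Since the modified and unmodified halves behave alike, both samples supply 5 μM of equally active cofilin. Our treated and untreated recordings should overlap within roughly the scatter of the triplicates. Both will fall quickly, as cofilin binding quenches pyrene and the filaments lose some subunits, and then level off toward a similar low value. The buffer and S3E traces will stay high and nearly flat throughout the six minutes.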